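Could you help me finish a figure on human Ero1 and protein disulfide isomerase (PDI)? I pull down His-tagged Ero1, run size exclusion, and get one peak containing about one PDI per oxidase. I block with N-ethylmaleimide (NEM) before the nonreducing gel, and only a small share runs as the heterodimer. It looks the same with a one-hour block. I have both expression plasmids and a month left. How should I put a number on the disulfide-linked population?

Your gel gives only a lower bound, possibly severalfold too low. PDI's resolving cysteine appears to be shielded from NEM in the folded complex, leaving it free to break the link during denaturation. Blocking for an hour would not fix that.

Spend the month chiefly on PDI C400A, which lacks that cysteine. Purify its complex beside the wild type and measure both molar ratios on a reducing gel. If Ero1 folds poorly, co-express another isomerase that does not co-purify.

Incubate each preparation in 20 mM NEM for 10 minutes at room temperature, then heat in nonreducing SDS buffer for 5 minutes at 95°C. From equally loaded lanes, take 1 − (nonreduced Ero1 monomer ÷ reduced Ero1 monomer). A large jump with C400A points to bond loss in your original samples.

Mutate the other active site separately, and trust only adducts that migrate like the wild-type one. Also remove Ero1's suspected linking cysteine. If Ero1 stays stable but loses PDI, association probably requires the bond.

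Show stoichiometry, wild-type minimum and mutant value together, since C400A may exaggerate natural occupancy.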